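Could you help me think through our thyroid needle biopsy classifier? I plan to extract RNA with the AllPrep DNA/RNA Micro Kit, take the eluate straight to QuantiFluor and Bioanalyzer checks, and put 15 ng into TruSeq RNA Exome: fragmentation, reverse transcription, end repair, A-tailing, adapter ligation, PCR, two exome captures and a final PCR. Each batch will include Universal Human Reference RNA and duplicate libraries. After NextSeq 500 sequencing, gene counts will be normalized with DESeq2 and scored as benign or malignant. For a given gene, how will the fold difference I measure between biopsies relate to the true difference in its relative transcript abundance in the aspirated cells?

For a reasonably expressed gene, your measured fold difference should approximate the true difference in relative abundance, so a fourfold difference should read as roughly fourfold.

Capture efficiency, transcript length and PCR bias differ among genes, but largely cancel when you compare the same gene between biopsies of similar RNA quality. DESeq2 then corrects for sequencing depth and library composition.

With no DNase step, you might wonder about genomic DNA, since exome probes would capture it too. To distort your ratios, though, it would have to rival the gene's cDNA. AllPrep removes most DNA on its first column, and the long fragments that remain are poor substrates for this library preparation. Each cell also starts with only about two gene copies, against tens to thousands of transcripts for a well-expressed gene. The surviving trace would matter only for nearly silent genes, whose ratios are already imprecise from low counts.

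Your duplicate libraries will show how small a difference you can resolve, and the reference RNA will show consistency across batches.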